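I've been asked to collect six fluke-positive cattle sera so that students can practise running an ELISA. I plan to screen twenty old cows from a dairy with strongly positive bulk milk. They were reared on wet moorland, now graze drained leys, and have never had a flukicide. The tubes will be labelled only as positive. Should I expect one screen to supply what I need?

These animals have a grazing past that differs from their present, and I'm measuring something that lingers. That combination can make an old event look new. Untreated cattle infected as heifers can apparently remain seropositive for years, and in large numbers, so my positives could easily owe their antibodies to the moor.

For that to mislead anyone, though, someone has to infer where or when infection happened, say by accusing the leys. Nobody will. The class needs serum that reacts on the plate, and antibody from either source will do that.

Given the bulk milk, I expect enough positives, although I can't predict the number. I'll bleed the twenty once, apply the kit's ordinary cutoff, and aliquot six clear positives.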